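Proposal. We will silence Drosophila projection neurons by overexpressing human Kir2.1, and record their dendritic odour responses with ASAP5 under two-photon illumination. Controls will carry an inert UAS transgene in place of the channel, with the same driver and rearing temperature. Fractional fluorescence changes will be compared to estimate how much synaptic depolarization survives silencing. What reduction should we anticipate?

Review. Many readers would query dilution of the driver by a second transgene, but your inert control balances that. My concern is that the silencer and the reporter occupy one membrane. A tool that can reach the reporter may weaken the signal independently of its intended action, and so look more effective than it is.

Expect smaller signals, but don't assign the whole reduction to voltage. In cultured human cells held under clamp, Kir2.1 reduces ASAP5's response by 15–30% and shifts its midpoint positive, probably by contact. Suppression of this sensor family requires no ion conduction. If flies behave likewise, which isn't established, you would underestimate the surviving input.

Please add flies expressing nonconducting Kir2.1-V302M at a comparable level, and compare their fluorescence–voltage curves with controls at the clamped soma, as near to −120 to +80 mV as the cells tolerate. A smaller or shifted response would indicate interference. In that case, calibrate at matched Kir2.1 expression, or validate the resistant sensor rEstus2s-A79W in these neurons.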